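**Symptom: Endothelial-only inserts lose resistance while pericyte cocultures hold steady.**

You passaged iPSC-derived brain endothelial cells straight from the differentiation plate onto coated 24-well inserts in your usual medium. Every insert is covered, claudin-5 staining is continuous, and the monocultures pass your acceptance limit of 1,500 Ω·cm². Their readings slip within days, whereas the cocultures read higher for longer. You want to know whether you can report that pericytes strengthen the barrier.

**Possible cause:** The seeding medium lacked ROCK inhibitor, which is often saved for thawing. Fresh cells also benefit, and omission can cost about half their resistance. Because pericytes make up the shortfall, they appear to double barrier tightness. Confluence, junction staining and your acceptance limit can all miss this.

**Remedy:** Repeat with 10 µM Y-27632 in the pooled suspension used for every insert. Replace the medium above and below the filter at 24 hours to withdraw the drug. Introduce pericytes only afterward, in the well beneath, since putting them on the seeding surface can nearly abolish resistance. Use endothelial medium throughout.

**Confirmation:** This behavior is not established for every line. Run four groups, covering inhibitor present or absent and pericytes present or absent, in duplicate across three or more differentiations. Each day for a week, subtract the blank resistance and multiply by membrane area. If pericytes merely bring untreated cells up to the treated monoculture, report rescue. Claim additional tightening only if they surpass that control while it remains high and stable.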